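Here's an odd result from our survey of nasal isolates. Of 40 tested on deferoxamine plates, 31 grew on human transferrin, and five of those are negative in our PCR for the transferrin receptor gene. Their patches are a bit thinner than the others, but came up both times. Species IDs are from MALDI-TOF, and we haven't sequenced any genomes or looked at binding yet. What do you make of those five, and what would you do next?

My best bet is that the five carry a receptor gene that your primers miss, since transferrin receptors vary considerably, especially TbpB. Thinner growth could fit a divergent receptor, but also siderophore-mediated uptake or too little chelator. Even with a clear background, cells may grow without a receptor, probably on iron released by the transferrin. I wouldn't claim a new mechanism yet.

I would work in this order:

1. Look at the species IDs. If the five cluster in a species your primers weren't designed for, mismatch is likely, although MALDI-TOF can confuse close Neisseria or Haemophilus relatives. If they are staphylococci, siderophores become the leading explanation, and some can also use deferoxamine-bound iron.
2. Purify each from a single colony, confirm its ID and repeat the PCR on fresh DNA, with a 16S control to catch poor extraction or inhibition. Try annealing about 5 °C lower, or a second primer pair in conserved parts of tbpA, and sequence any product.
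3. Repeat the plates at several deferoxamine concentrations with matched inocula, a known positive and a receptor mutant, ideally of the same species. Score comfortably above the level where the mutant stops growing, with the positive still strong. For Moraxella catarrhalis on brain heart infusion agar, try 30 to 50 µg/ml, or start at 50 if you have no mutant and treat receptor dependence as unverified. Other species and media need their own calibration. Spot dialysed human transferrin at about 30% saturation, apo-transferrin, equally loaded bovine transferrin and buffer. With the mutant negative, growth on loaded human protein alone suggests a host-specific receptor, while growth on both loaded proteins suggests siderophores or loose iron. If the mutant also grows, increase the chelator, as cleaning up the protein may not be enough.
4. Sequence all five, plus a couple of PCR-positive isolates of the same species. At this scale, that is usually quicker than prolonged PCR troubleshooting. Inspect the primer sites and search at the protein level for receptor homologues and siderophore systems.
5. Dot-blot iron-starved cells with labelled human transferrin, using excess unlabelled protein as a competitor. Specific binding supports a receptor. If there is none, try a CAS siderophore assay and test growth with the transferrin behind a dialysis membrane.

An isolate that binds specifically but has no recognisable receptor gene would be well worth pursuing genetically. For now, report the five as "growth positive, PCR negative", with the deferoxamine concentration, and freeze them before further passage.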